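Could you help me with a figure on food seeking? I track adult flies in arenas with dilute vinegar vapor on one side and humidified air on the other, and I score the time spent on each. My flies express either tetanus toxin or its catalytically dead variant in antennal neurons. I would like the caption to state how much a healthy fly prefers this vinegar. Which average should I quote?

Quoting the dead-variant average could understate a healthy fly's preference. Expressing that protein sometimes weakens behavior, giving scores between those of non-expressing and silenced flies. Cross your active-toxin line to the driver's empty landing-site stock, keeping backgrounds matched, and test the offspring alongside both existing genotypes. Calculate (vinegar time − air time)/total time per arena, and quote the new group's mean with its confidence interval. If the figure cannot wait, name the genotype in the caption and explain that flies expressing neither protein were not tested and may respond more strongly.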